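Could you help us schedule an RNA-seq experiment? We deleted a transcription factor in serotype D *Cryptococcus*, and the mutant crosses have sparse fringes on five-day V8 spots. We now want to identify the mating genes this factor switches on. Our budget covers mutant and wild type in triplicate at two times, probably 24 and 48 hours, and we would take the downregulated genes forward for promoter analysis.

Establish that the factor switches mating on before paying for libraries. Crosses missing a repressor can produce filaments at around 8 hours and still have sparse fringes days later. Their pheromone response can also finish early, so your proposed samples could make repressed genes look like activated targets.

First, dilute equal-partner mixtures to matched counts, low enough to separate cells while wild type still filaments. Run them down slides bearing a thin V8 layer, and incubate at 26°C with equal lighting and no drying. Examine them near 8, 18 and 44 hours, dividing filaments by cells in interior fields of comparable density.

If the mutant starts sooner and has more interior filaments, treat the factor as a repressor and look for transcripts elevated early. If it starts later and has fewer, your activator model gains support.

Next, measure pheromone RNA at 0, 3, 6, 9, 12 and 24 hours, and choose sequencing times covering the rise and peak.

This reversal rests on one regulator and has not appeared consistently across labs. Confirm that your own transcript curve agrees with your slides.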